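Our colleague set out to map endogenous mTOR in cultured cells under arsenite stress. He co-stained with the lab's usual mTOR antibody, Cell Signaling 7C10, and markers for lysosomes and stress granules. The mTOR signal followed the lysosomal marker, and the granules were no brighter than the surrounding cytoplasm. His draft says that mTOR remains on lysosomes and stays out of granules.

The claim about granules is unsupported, because 7C10 can miss mTOR there while staining lysosomes well. He should repeat the experiment with two antibodies, using 7C10 with LAMP1 for lysosomes and Santa Cruz sc-1549-R with TIAR for granules. As both come from rabbit, each needs its own identically treated coverslip, with and without arsenite. He should then judge each compartment by the antibody that reveals it. The antibody difference has only qualitative support, so both stains need an mTOR knockdown control, although knockdown alone would never have exposed the missing pool.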